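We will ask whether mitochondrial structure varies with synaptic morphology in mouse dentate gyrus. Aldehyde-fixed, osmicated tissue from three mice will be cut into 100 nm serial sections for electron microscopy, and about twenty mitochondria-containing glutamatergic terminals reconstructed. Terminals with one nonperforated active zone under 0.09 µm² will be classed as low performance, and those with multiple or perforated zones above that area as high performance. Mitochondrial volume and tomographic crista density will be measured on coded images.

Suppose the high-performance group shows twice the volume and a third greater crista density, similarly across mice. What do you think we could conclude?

Let's follow a mitochondrion from the tissue to the final number. First we fix, osmicate and dehydrate it, which can shrink the organelle and alter its cristae. To create a twofold volume difference, one class would have to shrink about 20% more in every dimension. Both classes sit in the same blocks and meet the same reagents, so that is unlikely.

Next we section and image it. A mitochondrion a few hundred nanometers across spans several 100 nm sections, and we may miss its grazing end caps. That costs small organelles proportionally more, but nowhere near half their volume. During tomography, the beam thins the section and the limited tilt range hides membranes lying nearly parallel to it. These losses affect absolute crista density, but a spurious difference of a third would require consistently different thinning or orientation between classes, which we have little reason to expect. Provided we normalize crista membrane to the mitochondrial volume sampled, larger organelles don't automatically score higher.

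Finally we assign it to a class. We use active zone morphology, which is measured independently of the mitochondrion, so the comparison isn't circular. We do leave behind terminals without mitochondria and those fitting neither definition. Our high-performance boutons will probably also be larger, and could come from a different mix of inputs. That limits how we explain the association, but doesn't make it false.

We could conclude that, among the sampled mitochondria-containing glutamatergic terminals, those with large, multiple or perforated active zones have larger mitochondria with more densely packed cristae. If density is membrane area per volume and the tomograms are representative, that means roughly 2.7 times as much crista membrane. This fits energy supply being matched to synaptic demand, although performance here is inferred from morphology, and we haven't measured release, ATP production or which drives which.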